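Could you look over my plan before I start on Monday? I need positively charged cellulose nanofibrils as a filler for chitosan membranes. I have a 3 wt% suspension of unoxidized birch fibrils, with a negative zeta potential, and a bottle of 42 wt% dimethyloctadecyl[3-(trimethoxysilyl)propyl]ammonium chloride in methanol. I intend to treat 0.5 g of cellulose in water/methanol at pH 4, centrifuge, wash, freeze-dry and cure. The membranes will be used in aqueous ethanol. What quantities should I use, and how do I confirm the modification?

Run the reaction at pH 8 for a full day. The customary pH 4 keeps silanols from condensing quickly and leaves the oven to fix them. Because you wash first, essentially all the silane could leave with the supernatant, even from a large excess. At pH 8 it survives washing, probably because it has already condensed.

1. Stir 16.5 g of your suspension with 66.5 mL of methanol for 30 minutes in a fume hood.
2. In another flask, add 41.5 mL of silane solution to 166.5 mL of water. Bring it to pH 8 with dilute sodium hydroxide and stir for two hours at room temperature.
3. Combine the two, recheck the pH, and stir unheated for 24 hours.
4. Centrifuge, wash thoroughly with water, and freeze-dry.
5. Cure at 110–150 °C for one to three hours. The optimum is unknown, so begin at the gentle end.

This supplies about 60 mmol of silane per gram of cellulose. Smaller doses are untested, so run any reduction alongside the full amount.

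To confirm retention, wash a portion with ethanol and compare it with untreated fibrils. Look for a positive zeta potential, infrared bands near 2850 and 1467 cm⁻¹, and alkyl signals at 12–33 ppm in solid-state carbon-13 NMR. Thermogravimetry should show extra losses near 230 and 470 °C, while a lone step near 350 °C means failure. These checks matter because the evidence covers only one silane and one fibril type, though they cannot separate grafting from deposited polysiloxane.

Examine the redispersed powder by electron microscopy, expecting clumps and some particles around 10 µm. Finally, cast unfilled and untreated-fibril membranes as controls, matching the filler loadings. The modified filler can stiffen chitosan and slow ethanol passage without improving conductivity, and it can lower fuel cell power.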